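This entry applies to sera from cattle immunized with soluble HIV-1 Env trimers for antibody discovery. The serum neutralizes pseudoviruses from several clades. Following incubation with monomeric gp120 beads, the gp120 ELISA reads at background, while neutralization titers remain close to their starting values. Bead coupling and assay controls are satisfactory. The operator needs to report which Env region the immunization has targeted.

The likely explanation is that the neutralizing antibodies bind your gp120 preparation poorly. The blank ELISA confirms only that those able to bind it were removed. Do not cross off the N332 glycan supersite. In human infection, something like half of broad N332-dependent plasmas can behave this way. That estimate is not consistent across labs and may not apply to immunized cattle, so log adsorption and knockout outcomes together for each animal.

1. Confirm the symptom with three or four rounds on separate gp120s from several neutralized strains. Across the cross-clade panel, treat control ID50 divided by adsorbed ID50 as an effect when it exceeds two.

2. If removal stays poor, consider N332, the V2 apex, the gp120-gp41 interface and the membrane-proximal external region (MPER). Tentatively downgrade only the CD4-binding site. If removal improves, the apex and interface remain possible.

3. In either case, run the decisive test by comparing parental pseudoviruses with single and double supersite glycan knockouts. Do not skip the doubles, because a nearby glycan can stand in for the missing one. Seek reduced titers in more than three backgrounds, across subtypes if possible.

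4. Alongside these, assay changes at 160, 166, 169 and 171 to catch apex antibodies, including those indifferent to N160. Move to interface mutants if activity is still unaccounted for. Read a titer drop on kifunensine-treated virus preparations only as general glycan involvement.

5. Accept MPER activity only after peptide competition against HIV-1 strains. Accept CD4-binding-site activity only if a resurfaced core competes neutralization or a non-broad antibody to that site prevents adsorption.

6. Review all assays and name the leading site from median titer reduction and the fraction of viruses affected. Reproducible knockout losses take priority over unsuccessful adsorption. Enter "mixed" or "undefined" where warranted, and isolate antibodies before claiming a proven epitope, since mutants may have altered conformations.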